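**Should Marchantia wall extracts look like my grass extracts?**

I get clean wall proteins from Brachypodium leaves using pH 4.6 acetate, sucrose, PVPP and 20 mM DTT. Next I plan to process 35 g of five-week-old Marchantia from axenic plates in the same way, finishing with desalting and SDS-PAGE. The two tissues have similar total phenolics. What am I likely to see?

**Best answer**

Liverworts often raise fears of algal and fungal proteins, but axenic plates remove that concern.

Your forecast rests on a bulk measurement, though, and the amount of a substance says little about how fast it will react. That also depends on where it sits, which catalysts it meets, and whether anything present can restrain them.

Marchantia probably retains phenolics in the very walls you are collecting, with plenty of oxidases and peroxidases to act on them. The low pH probably hobbles your DTT too. Whatever the exact mechanism, expect a dark brown or even blackish extract despite the matching totals. Oxidized phenolics can bind proteins, so you could spend the whole harvest on a sample that is difficult to analyze.

Change the buffer before you start, because a gel filtration column won't clean this up. Retain the PVPP and 20 mM DTT, and add fresh 10 mM TCEP, whose activity survives acidity. Return the pH to 4.6 before the thalli go in. You should then see a light brown extract, as some phenolics remain. Look for distinct, reproducible bands before going further.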